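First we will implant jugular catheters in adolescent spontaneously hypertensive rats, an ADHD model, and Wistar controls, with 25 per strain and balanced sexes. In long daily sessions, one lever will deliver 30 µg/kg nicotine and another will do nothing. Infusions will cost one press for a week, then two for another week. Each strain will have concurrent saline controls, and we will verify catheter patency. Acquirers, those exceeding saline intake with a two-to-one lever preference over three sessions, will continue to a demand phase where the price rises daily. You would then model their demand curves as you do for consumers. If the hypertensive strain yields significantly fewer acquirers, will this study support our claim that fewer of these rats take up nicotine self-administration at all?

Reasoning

The words "at all" make this a claim about rats that never take up nicotine, whereas the count records who passes a particular test within two weeks. Before pursuing that gap, I can set aside the catheters. Adolescents grow quickly and lines can fail, but patency checks should keep a blocked line from being read as disinterest. Twenty-five per strain gives limited power, yet the question assumes a significant result, so that mainly leaves the size of the difference uncertain.

What happens to a rat still learning on day fourteen? It is labelled a non-acquirer, although its intake may be climbing, and doubling the price on day eight could have delayed it further. Suppose every rat would eventually acquire, with a daily chance of 12 percent in Wistars and 5 percent in the hypertensive strain. After fourteen days, about 83 and 51 percent would have done so. That large gap arises with no true abstainers, and slower learning is plausible in a strain chosen for attention problems. My demand curves could not resolve it, because they would include only those who passed.

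The lever ratio adds a related difficulty. These rats are hyperactive, and nicotine can stimulate activity further as exposure is repeated. A rat pressing 30 times for nicotine and 10 times on the other lever passes. Add 20 aimless presses to each, and 50 against 30 fails, despite the same excess on the nicotine lever. Saline controls capture baseline activity but do not repair that ratio, and their own pressing may raise the intake threshold.

I am fairly sure, then, that the study would support only the statement that fewer hypertensive rats met this criterion within two weeks. To claim more, I would keep non-acquirers on nicotine access until the cumulative acquisition curves level off, analysing time to acquisition, and prespecify a criterion based on active minus inactive presses relative to same-strain saline controls.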